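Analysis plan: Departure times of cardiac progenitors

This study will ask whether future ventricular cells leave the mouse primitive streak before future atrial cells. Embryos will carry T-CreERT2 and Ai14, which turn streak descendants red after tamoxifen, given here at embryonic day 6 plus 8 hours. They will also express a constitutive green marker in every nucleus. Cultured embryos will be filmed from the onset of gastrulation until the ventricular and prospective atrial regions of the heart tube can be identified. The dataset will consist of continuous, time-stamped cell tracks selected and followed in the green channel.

Rationale. Departure order will be read directly from the tracks. An early tamoxifen dose gives a false order when the amount of red label stands in for time. In T-CreERT2; Ai14 mouse embryos, the dose scheduled here colours most atrial muscle but roughly a third of ventricular muscle, despite the ventricular progenitors' earlier exit. In this study, cells are chosen by a marker present in every nucleus, and their exits are seen on film. Recombination determines neither which cells are counted nor what times they receive, so an ordinary comparison of times is valid.

Cell selection. We will outline the ventricular and prospective atrial regions in the final frames and sample green nuclei throughout the muscle layer of each. Each nucleus will be followed backwards to the streak.

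Timing. Departure will be defined as the first frame in which the ancestral nucleus lies outside the streak boundary and subsequently remains outside. The same boundary rule will apply to both regions. Cells that descend from one departing ancestor will count as one event for their region, so that later divisions do not inflate the sample.

Comparison. For each embryo, we will subtract the median ventricular departure time from the median atrial departure time. A positive difference means that the ventricular cells left earlier. Making the subtraction within embryos removes differences in when filming began. The embryo will be the unit of replication, and we will report the mean difference with its 95% confidence interval.

Presentation. Plots will show all departure times for each embryo, making any overlap between the groups visible. The red channel will be used for illustration.

We will retain the single gavage and state the order given by the recorded departure times.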